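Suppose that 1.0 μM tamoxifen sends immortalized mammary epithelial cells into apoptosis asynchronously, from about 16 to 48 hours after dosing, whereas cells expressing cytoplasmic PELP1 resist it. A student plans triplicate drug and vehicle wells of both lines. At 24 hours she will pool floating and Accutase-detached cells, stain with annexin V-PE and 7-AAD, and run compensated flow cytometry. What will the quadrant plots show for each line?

Annexin V binds phosphatidylserine, which moves to the outer face of the plasma membrane early in apoptosis. 7-AAD stains DNA only once the membrane becomes permeable. With annexin V-PE on the horizontal axis and 7-AAD on the vertical, live cells lie at lower left, early apoptotic cells at lower right, and late apoptotic or necrotic cells at upper right. Pooling floating and attached cells retains those that have detached while dying, and compensation corrects the spill of PE into the 7-AAD channel.

One might wonder whether 24 hours is too early. It is eight hours into the period of death, long enough for the first responders to expose phosphatidylserine, and a flow cytometer can readily resolve such a minority. The timing limits the size of the difference, but should not hide it.

The tamoxifen-treated control line will therefore show a mixture. Many cells, probably most, will remain at lower left because they have not yet begun to die. There will be a clear increase at lower right, and probably a smaller one at upper right from the earliest responders. Few events should fall at upper left.

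The treated cytoplasmic PELP1 cells will resemble the vehicle wells of both lines, with the great majority at lower left and only background staining elsewhere. Across the triplicates, the total annexin-positive fraction will rise over vehicle in the control line and change little in the PELP1 line.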